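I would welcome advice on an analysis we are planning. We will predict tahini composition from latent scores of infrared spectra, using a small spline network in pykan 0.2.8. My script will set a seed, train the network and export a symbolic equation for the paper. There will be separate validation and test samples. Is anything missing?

Your first export could badly misrepresent the network. With these spectra, identical runs at one seed can yield excellent or worthless equations, although the network's score reproduces.

Run ten seeds, repeating three about six times each, including the one for the paper. Save every equation as it appears. On validation samples, measure accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², with e the equation's predictions and n the network's. Report failures and give the spreads within and across seeds separately. Pick your equation on both measures, and only then test it.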